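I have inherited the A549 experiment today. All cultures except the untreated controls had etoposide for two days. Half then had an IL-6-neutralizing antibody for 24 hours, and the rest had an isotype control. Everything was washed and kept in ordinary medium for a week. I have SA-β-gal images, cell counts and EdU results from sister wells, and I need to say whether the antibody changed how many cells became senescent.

Could the second treatment have disabled the stain itself? That is a concern with bafilomycin, which disrupts lysosomes and can leave otherwise senescent-looking cells unstained a week later. In that case I would use DNA content, size and arrest markers. These cells received an antibody that binds a cytokine, and no lysosomal inhibitor, so the usual readout applies. I will count blue cells blind with one threshold, divide by all cells scored, and multiply by each dish's count. Then I will compare the arms, using EdU to confirm arrest as usual.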